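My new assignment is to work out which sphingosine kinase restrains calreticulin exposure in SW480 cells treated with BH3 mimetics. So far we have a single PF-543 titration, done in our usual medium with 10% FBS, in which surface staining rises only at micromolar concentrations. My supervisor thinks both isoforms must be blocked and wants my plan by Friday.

Serum supplies sphingosine-1-phosphate, the kinases' product, so our cells may have been bypassing fully inhibited SphK1. This titration therefore can't show that SphK2 must be blocked too. I'll rinse the cells and titrate again in 5% delipidated FBS beside 5% ordinary FBS, keeping the mimetics submaximal. Within each medium, I'll divide the combination signal by the mimetics-only signal. Enhancement at 100 nM in delipidated serum would support SphK1 inhibition sufficing there. Since masking remains unproven, I'll check whether restoring albumin-bound sphingosine-1-phosphate suppresses that enhancement.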